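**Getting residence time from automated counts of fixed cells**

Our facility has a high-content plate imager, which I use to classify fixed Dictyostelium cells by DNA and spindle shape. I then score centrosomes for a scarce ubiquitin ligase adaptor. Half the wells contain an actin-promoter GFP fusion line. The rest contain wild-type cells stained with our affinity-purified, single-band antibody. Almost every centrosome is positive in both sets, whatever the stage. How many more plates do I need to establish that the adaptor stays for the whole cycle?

**Best answer**

More plates won't settle it, because both labels may be biased toward that answer. An overproduced adaptor can sit where the native one only visits. An antibody can pick up a permanent coiled-coil neighbor whose size puts it in the same band. Counting fixed cells inherits both problems, however well the wells agree. Leave timing open until you have filmed an endogenous knock-in.

1. Build a construct containing the last 500–700 coding base pairs without the stop, codon-optimized mNeonGreen, a resistance cassette and 500–700 downstream base pairs. Crucially, the fusion gets no added promoter. Linearize it, transform, and check replacement by genomic PCR.
2. If the spot is too weak, brighten the tag and keep expression native. Use tandem mNeonGreen with a flexible linker, varying the codons between copies to limit recombination.
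3. Introduce red tubulin. Start the clock when interphase microtubules break down, and call anaphase when the spindle elongates.
4. Leave log-phase cells in low-fluorescence medium overnight, then give them fresh medium with 2 mg/mL ascorbic acid.
5. Borrow a spinning disk if your imager cannot gently collect about ten planes, 0.3 µm apart, every 15 seconds. A random field usually provides a division, including its lead-up, within a couple of hours.
6. Note each cell's arrival and departure times. Convert early times to t/A and late ones to (t−A)/(C−A), with t the event, A anaphase onset and C cytokinesis. Negative values are premitotic. Report the mean, standard deviation and cell count.
7. Compare growth, development and mitotic length with the parent, since normal growth can conceal slow early mitosis.

Your imager then provides a useful check. A ten-minute stay in an eight-hour cycle predicts about 2% positive knock-in cells.

If the results conflict, prefer the healthy knock-in, but say "not detectable," because tags can alter targeting and faint pools get missed. Your antibody isn't proven guilty either, so include null or depleted wells if feasible.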